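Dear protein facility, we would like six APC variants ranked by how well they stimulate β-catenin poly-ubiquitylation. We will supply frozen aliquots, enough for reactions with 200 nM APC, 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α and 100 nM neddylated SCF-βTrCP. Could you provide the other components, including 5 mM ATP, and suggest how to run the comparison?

Thanks for the details. You are measuring a regulator in a system that already runs strongly, which tends to leave it little visible influence. Parasitologists meet this when heavy interferon stimulation masks a kinase's effect on protein recruitment, possibly by supplying too much target.

In your mixture, fully active AXIN1-kinase complex drives so much ubiquitylation by itself that the variants would bunch together, and weakened ones could be reported as inactive.

We therefore propose partially inhibiting GSK3 in every comparison tube, including wild type and no APC. About 5 µM CHIR-99021, with a 30-minute stop, should put those references roughly sixfold apart. We'll confirm the dose by titration, then run three independent comparisons. ATP must stay at 5 mM, since the inhibitor competes with it.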